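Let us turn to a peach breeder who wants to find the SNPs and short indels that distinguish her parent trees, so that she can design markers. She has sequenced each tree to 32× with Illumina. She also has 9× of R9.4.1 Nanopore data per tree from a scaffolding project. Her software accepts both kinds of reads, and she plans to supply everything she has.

She should call from the Illumina reads alone. Sparse, error-prone long reads cast doubt on indels that her short reads already get right, and even a caller trained on that blend can make about threefold more errors. Combining earns its place below roughly 15× Illumina, or near 30× Nanopore when SNPs or duplications matter.

Labs disagree, and peach may behave differently from humans, so check. Call an independently genotyped tree, absent from training, both ways at her depths. Compare 1 − F1 separately for SNPs and indels, and combine only if the relevant error shrinks.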